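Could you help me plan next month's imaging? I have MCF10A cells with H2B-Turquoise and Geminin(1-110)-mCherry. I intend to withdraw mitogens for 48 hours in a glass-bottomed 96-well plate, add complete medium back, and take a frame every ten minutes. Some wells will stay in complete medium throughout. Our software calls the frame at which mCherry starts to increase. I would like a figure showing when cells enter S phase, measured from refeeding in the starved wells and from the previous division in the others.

Plan to finish the movie with an EdU pulse, because the frame your software calls will not mean quite the same thing for replication in your two groups. In both it marks APC/C-Cdh1 inactivation. In the continuously fed cells, synthesis starts at roughly that time. In the first cycle after refeeding, expect median EdU to become detectable about an hour afterwards. Labelling both sets of calls as S-phase entry would count the refed cells as replicating before they show it.

Your setup is the one that hour applies to, but it is an approximate value with little evidence behind it. Here is how to get your own.

1. Image both groups on the same plate, with identical onset settings in the software.
2. Choose an endpoint at which refed cells are still entering S phase. If you also want the late entrants for your figure, let a sister plate run longer.
3. Give 10 μM EdU for the last 15 minutes, fix and stain. Use the nuclear positions to pair every stained cell with its track.
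4. Sort cells into bins by time elapsed since onset. More than 50 cells in each is workable.
5. Plot median EdU per bin for each group, and read off where it rises clearly above background, by the same standard for both.
6. Repeat the experiment and see whether the readings agree.

Please don't relabel EdU-negative cells just past onset as G1. Replication might really be delayed, or it might be under way too slowly, or in too few cells, to raise the median. This has not been settled.

Should EdU rise at onset in both groups, make the figure as you intended. Should it lag, I would first try adding the refed group's measured lag to its onset times, and show that separately as a population estimate of when synthesis becomes detectable. In that case, or if you cannot do the staining, label your main axis "Time to APC/C-Cdh1 inactivation".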